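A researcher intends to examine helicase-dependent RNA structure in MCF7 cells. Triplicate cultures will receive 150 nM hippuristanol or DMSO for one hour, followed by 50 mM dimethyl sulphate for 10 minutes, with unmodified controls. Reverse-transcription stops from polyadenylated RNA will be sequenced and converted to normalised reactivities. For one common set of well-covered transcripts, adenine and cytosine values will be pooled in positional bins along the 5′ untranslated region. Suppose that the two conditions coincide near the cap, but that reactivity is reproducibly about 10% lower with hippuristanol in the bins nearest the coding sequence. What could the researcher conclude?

Let's put a size on base composition first. If adenines give roughly twice the signal of cytosines, moving from 50% to 30% adenine lowers a bin's mean from 1.5 to 1.3, about 13%. That could create a slope within either curve. But we compare the same nucleotides in each bin across conditions, so composition cannot by itself separate the curves.

Could unequal labelling do it? Both arms receive the same exposure, and such conditions typically modify roughly a few percent of accessible bases or less, far from saturation. A dose or scaling difference should also shift the whole region, whereas our curves coincide near the cap.

What about protein protection? We would need roughly an extra tenth of the reactive bases covered. Hippuristanol weakens eIF4A binding to RNA and reduces ribosome loading, which should, if anything, uncover bases. Other proteins could move in, but pairing after loss of unwinding is simpler, and local folding takes far less than our hour.

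We can conclude that eIF4A inhibition makes the 5′ untranslated region modestly less accessible near the coding sequence, most likely through increased base pairing that eIF4A-dependent scanning normally opposes. This is a relative, pooled effect, so it needn't occur in every transcript or mean that exactly 10% more bases pair.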